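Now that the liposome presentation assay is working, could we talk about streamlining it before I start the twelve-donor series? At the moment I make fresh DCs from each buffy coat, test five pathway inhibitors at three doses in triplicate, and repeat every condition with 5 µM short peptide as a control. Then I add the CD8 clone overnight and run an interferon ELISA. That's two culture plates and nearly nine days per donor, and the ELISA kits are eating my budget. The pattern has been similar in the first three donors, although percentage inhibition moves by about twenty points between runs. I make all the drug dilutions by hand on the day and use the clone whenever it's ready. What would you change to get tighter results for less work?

I'd fix the short peptide control first. At 5 µM it is almost certainly saturating, so it could hide drug effects on surface class I or DC fitness. Titrate from 1 pM to 1 µM, choose a roughly half-maximal dose, and recheck your inhibitors. Stain treated and vehicle DCs for the restricting allele too (BB7.2 for A2), especially if you use chloroquine, which can lower surface A2 within hours and so could mimic a processing block. Then keep the highest dose of each that spares this control, class I and viability.

Your twenty-point drift could easily come from the clone and the dilutions. Freeze one large clone expansion in single-use vials, and always thaw and rest them overnight. Make single-use drug aliquots too, with matched DMSO throughout. Bank CD14 monocytes as buffy coats arrive, then differentiate three or four donors together, after checking once that frozen matches fresh.

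Five drugs plus vehicle, with liposomes or peptide in triplicate, take 36 wells. That fits two donors per plate with background controls. Keep the liposome dose below saturation, normalise to each donor's vehicle wells, and include a frozen reference donor in each batch to separate assay drift from biology. Save full dose curves for surprising donors.

For the ELISA, coat your own plates with a matched antibody pair, using half-area wells to halve the reagents. Freeze supernatants and run them together, keeping spare for repeats. Intracellular interferon staining is a good alternative if cytometer time is cheap.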